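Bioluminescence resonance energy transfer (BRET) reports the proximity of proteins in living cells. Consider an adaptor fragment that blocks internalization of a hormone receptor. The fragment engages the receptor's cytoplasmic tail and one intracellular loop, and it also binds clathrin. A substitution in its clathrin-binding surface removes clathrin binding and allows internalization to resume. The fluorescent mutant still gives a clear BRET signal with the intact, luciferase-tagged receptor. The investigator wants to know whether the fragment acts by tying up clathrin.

Measure each receptor contact on its own. Prepare one receptor without the tail site and another with the loop site replaced, and confirm that both reach the cell surface. Record BRET for the original and mutant fragments against these and the intact receptor, at matched expression levels.

This comparison matters most because a fragment held at one point can still sit close enough to accept energy. A signal from the intact receptor therefore cannot show that both contacts survive. If the original fragment gives a signal with the tailless receptor and the mutant gives only background, the substitution has probably damaged the loop contact too.

Use the very fragment that was tested for internalization. A substitution tolerated by an isolated domain may disturb a longer construct.

Next, establish which contact inhibition needs. Disable the fragment's tail-binding surface and measure internalization. If the block persists, the tail contact is dispensable, and its survival in the mutant offers no reassurance. Persistence does not prove clathrin sequestration, since the loop contact remains.

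Then shorten the fragment in stages, scoring receptor binding, clathrin binding and inhibition for each piece. A piece that inhibits without binding clathrin argues against simple sequestration, although clathrin could still contribute in the longer fragment.

Finally, ask whether the receptor without the loop site escapes inhibition, provided it still internalizes measurably on its own. Follow transferrin uptake as well, to detect a general disturbance of clathrin traffic.

Assign the effect to clathrin binding only when both receptor contacts survive individually. If one disappears along with clathrin binding, report that either or both may be required. With intact-receptor data alone, conclude only that inhibition depends on the substituted residue. These BRET readings establish neither affinity nor direct contact, and because they also depend on tag orientation, a lost signal should be confirmed by another binding assay.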